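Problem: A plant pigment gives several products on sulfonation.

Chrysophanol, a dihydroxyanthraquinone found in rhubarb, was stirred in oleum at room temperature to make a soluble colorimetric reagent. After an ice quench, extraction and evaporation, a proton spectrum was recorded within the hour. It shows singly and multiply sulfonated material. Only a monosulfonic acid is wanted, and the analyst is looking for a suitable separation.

The spectrum was taken soon after a hydroxyl-bearing arene left oleum, when its composition may still have been changing. In the close relative emodin, di- and trisulfonated products revert completely to one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature. Arguments from crowding and activation suggest which group leaves first, but cannot show that a disulfonic acid will survive.

Chrysophanol has one hydroxyl group fewer, and the evidence extends only to emodin, so test it before developing a separation.

1. Stir the still-acidic crude in acetonitrile/hexane at room temperature, without drying it rigorously first.
2. Record spectra of both layers and any solid after one and three hours, with an internal standard.
3. Convert resolved integrals I, each representing n protons, into mole fractions using xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ).
4. If the monosulfonic acid is growing, continue until the higher products disappear, then purify. Stop sooner if chrysophanol starts to return.

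If the proportions hold steady, separate the mixture as it is.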